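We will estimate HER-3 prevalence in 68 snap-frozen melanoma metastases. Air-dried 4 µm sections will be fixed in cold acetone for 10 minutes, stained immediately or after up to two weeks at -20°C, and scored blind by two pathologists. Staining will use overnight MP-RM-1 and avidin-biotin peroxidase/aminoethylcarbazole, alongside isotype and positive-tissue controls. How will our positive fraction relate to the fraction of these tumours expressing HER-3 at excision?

The positive fraction will be read as an estimate of the fraction expressing detectable HER-3 at excision. It would fall short if the epitope decayed before staining, particularly in stored sections. However, snap-freezing and brief cold acetone generally preserve protein epitopes well, and two weeks at -20°C is a short, routine interval for dry sections. Any slight fading would affect only borderline cases. In the other direction, the isotype control will reveal endogenous biotin or peroxidase signal, and red aminoethylcarbazole is distinguishable from brown melanin. The direct reading therefore holds: our fraction should closely match that at excision, with a 95% interval of at most roughly ±12 percentage points when generalising beyond these 68 tumours.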